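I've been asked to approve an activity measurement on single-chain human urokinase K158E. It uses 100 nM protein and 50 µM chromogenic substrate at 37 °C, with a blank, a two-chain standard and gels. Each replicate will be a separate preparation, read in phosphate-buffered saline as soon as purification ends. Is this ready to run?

An enzyme precursor without inhibitor makes me pause, because reactive mixtures drift when left standing. Mouse blood on ice can lose most of its arginine, probably to an enzyme still working in the tube. K158E has its own version: over refrigerated weeks it is cut after residue 158, apparently by urokinase itself, which exaggerates its intrinsic activity.

But that takes storage time, and this plan has none. Every reading is already the fresh measurement against which I would judge a stored batch. Adding benzamidine only to remove it again would achieve nothing.

I'll approve it as written, and report an upper limit if the rate is indistinguishable from the blank.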